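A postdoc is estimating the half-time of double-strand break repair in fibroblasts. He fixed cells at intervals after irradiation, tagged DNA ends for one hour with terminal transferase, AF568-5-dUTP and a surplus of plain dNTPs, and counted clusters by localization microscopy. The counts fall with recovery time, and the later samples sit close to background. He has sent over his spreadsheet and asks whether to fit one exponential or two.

Most people would fit both curves and compare the residuals, but these counts may be unable to reveal a slow repair phase. Brief labelling with surplus natural dNTPs loses signals, probably because the transferase incorporates them so much faster than dye-dUTP that some ends receive wholly nonfluorescent tails. A small population of persistent breaks could then sink into background. No established correction factor can restore them.

He should repeat the labelling before choosing a model. For each pre-extracted, fixed coverslip, use 50 µM dye-dUTP with only 10 µM total dNTPs and about 4 µL of kit enzyme in 100 µL of reaction buffer. Allow 12 hours at 37 °C, humidified and away from light, then wash three times in PBS and block for 30 minutes.

Support for these amounts is qualitative, so he should first vary duration and dNTPs at a single recovery point. Once net counts stop rising and the no-enzyme control is still low, he can apply those conditions throughout and fit the decay. The half-time will describe detected ends, which can include other free 3′ ends.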